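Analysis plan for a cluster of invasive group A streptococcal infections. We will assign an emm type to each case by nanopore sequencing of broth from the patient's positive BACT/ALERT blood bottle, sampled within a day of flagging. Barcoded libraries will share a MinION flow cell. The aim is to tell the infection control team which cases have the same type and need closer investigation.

Host depletion will be omitted. Positive broth typically yields mostly microbial DNA, so removing every human molecule would raise microbial output by only about 60%. The depleting MolYsis and QIAamp DNA Microbiome kits could also cost us the run, since they give impure DNA and no usable reads in one laboratory at least. We will extract 1–1.5 mL of untreated broth with the QIAamp BiOstic Bacteremia kit and filter out human reads with NoHuman before assembly. Where coverage of emm is too thin to assign a type, we will sequence for longer.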